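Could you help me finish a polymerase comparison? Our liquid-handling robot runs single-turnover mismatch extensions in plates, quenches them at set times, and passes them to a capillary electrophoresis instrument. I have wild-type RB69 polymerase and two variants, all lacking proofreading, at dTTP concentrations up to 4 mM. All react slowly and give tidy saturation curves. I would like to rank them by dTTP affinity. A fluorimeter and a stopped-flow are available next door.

Your capillaries count product, so those midpoints rank Km. They could overstate net Kd by around fourfold to more than tenfold, even with rapid release. If a second dTTP accelerates chemistry, a mutation affecting that step could masquerade as an affinity change. This mechanism has only been inferred for one enzyme and mismatch, so examine each protein as follows.

1. Above all, obtain binding directly. Add a fingers reporter, verify activity and fidelity, and titrate dTTP with dideoxy-ended DNA in excess. Begin far beneath the midpoint, and correct for dilution and inner filtering.
2. Keeping free magnesium steady, fit stopped-flow rates to kobs = kclose[dTTP]/(Kground + [dTTP]) + kopen. The titration should return Kground/(1 + kclose/kopen).
3. Confirm kopen by trapping released dTTP with excess unlabelled polymerase on extendable DNA.
4. Record traces with the 3′-OH primer under your robot's conditions to expose dideoxy artifacts.
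5. Fit fluorescence and product together by numerical integration, allowing nucleotide activation only if simpler schemes fail.

Rank the proteins by net Kd, name the primer, and show Km alongside.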